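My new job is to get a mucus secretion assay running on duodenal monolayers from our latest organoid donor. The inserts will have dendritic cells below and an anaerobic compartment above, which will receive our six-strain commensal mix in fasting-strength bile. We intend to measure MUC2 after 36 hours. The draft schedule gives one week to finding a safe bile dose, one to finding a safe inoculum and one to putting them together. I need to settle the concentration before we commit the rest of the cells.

The third week has to come first. In this kind of culture, 4 mM bile alone can kill most of the cells in a day, and commensals alone can break the barrier, while the two together leave it alive and tight. The bacteria perhaps soften the stress of bile under low oxygen. Following the draft, I could spend two weeks diluting both ingredients and never try a mixture that would have worked.

I cannot assume that our donor and six strains will behave that way, so the first experiment should find out.

I need four groups, in triplicate on one plate: no additions, 4 mM bile, bacteria, and 4 mM bile plus bacteria. For the bile I will use 1.95 mM taurocholate, 1.95 mM glycochenodeoxycholate and 0.1 mM tauroursodeoxycholate, with 1 mM phosphatidylcholine. I will start at 10^4 bacteria of each strain per 24-well insert, added at the same moment as the bile.

The dendritic cells and the anaerobic apical side must be in place, just as in the real assay. The ordinary incubator would mislead me, as a dose that does no harm in air can be lethal at low oxygen.

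At 24 hours I will measure Lucifer Yellow permeability and stain for live and dead cells. A duplicate plate will get both measurements at 36 hours, since that is when we sample mucus. A glance down the microscope will not do, because a dead sheet can look confluent.

The comparison that counts is between the combined wells and those with no additions. The single-ingredient wells help me interpret the plate, but they are allowed to die.

If the combined wells do worse on either measurement, I will first try 0, 2, 4 and 8 mM with everything else present, and choose the passing dose nearest 4. If they match at both times, the mucus assay goes ahead at 4 mM.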